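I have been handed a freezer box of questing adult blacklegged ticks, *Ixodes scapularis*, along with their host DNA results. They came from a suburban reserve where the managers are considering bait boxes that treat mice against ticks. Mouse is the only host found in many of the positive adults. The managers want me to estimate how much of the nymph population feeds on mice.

My first impulse is to count the mouse-only adults, but each of these ticks fed twice. In the related *Ixodes ricinus*, larval host DNA can come through both molts and show up about as readily as nymphal host DNA. A tick that fed on a mouse and then a raccoon could read as mouse alone, so I could oversell the boxes' reach among nymphs.

I will mark every adult result as larval or nymphal, stage unresolved, and keep two-host results that pass contamination and specificity checks.

I also need questing nymphs, whose mouse share of detections, L, reflects larval feeding. With the adult share A, I can compute (A − fL)/(1 − f), assuming similar cohorts and detectability. I do not know f, the larval fraction of adult detections, so I will vary it widely, reject negative shares and report the range. A firm answer needs nymphs collected from animals.

The evidence is slim, laboratories differ, and my species may behave differently. I will ask a colony for adults with known feeding histories to check.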